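A hasty reader sees a healthy mouse with an edited start codon and declares the protein dispensable. Yet such an edit can leave some protein, probably made from a later start, and that may be enough.

An enzymologist can similarly conclude that an enzyme accepts several sugars when it accepts one. Traces of an interconverting enzyme, supposedly removed by filtration, probably feed it from the others. Both conclusions depend on an unverified absence.

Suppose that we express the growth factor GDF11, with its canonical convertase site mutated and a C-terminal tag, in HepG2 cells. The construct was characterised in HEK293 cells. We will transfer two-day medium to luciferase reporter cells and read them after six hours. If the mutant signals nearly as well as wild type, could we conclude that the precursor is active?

That inference also needs something to be entirely gone. The site mutation replaces the edit or filter, and mature GDF11 is the possible remnant. A sensitive reporter could magnify a little of it, exaggerating the precursor's activity.

Whether HepG2 cuts this mutant must be measured, because resistance can depend on the host. GDF15 R193A is protected in SW480 but still yields mature-sized protein in Caco-2, possibly through another convertase motif. Look for such motifs throughout GDF11, including its mature domain. Blot the reduced HepG2 medium beside wild-type and empty-vector samples, remembering that a nearby cut can mimic the normal product. Credit the precursor only if mature protein is too scarce to explain the signal.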